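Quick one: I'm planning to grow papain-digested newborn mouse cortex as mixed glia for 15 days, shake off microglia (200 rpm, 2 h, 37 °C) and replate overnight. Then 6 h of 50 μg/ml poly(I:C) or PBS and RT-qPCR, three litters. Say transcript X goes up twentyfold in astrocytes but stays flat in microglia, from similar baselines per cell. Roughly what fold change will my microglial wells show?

If your microglial wells gave a misleading induction while the PBS controls, reference genes and all three litters looked fine, I would trace it back to the shake. Astrocytes that came off with the microglia would be present in both treatment arms, and none of those checks would identify which cells made X.

With similar baselines per cell and comparable reference-gene content, the measured fold change is about 1 + 19f, where f is the astrocyte fraction. So 1% astrocytes gives 1.2-fold, 2% gives 1.4-fold and 5% gives about twofold. You would need about 20% to see fivefold, and nearly half the cells to see tenfold.

How much carryover is likely? After 15 days, astrocytes form a firmly attached, interconnected sheet, with microglia sitting loosely on top. Two hours at 200 rpm is an ordinary harvest that exploits this difference, and it typically gives roughly 95% microglia or better. The papain was washed away two weeks earlier and won't loosen the layer now. Overnight replating also gives stray astrocytes little time to multiply. Heavy contamination would generally require the sheet to tear or peel, which you would probably see as flakes in the medium or flat cell patches in the wells. The similar baselines matter too, because a few astrocytes cannot dominate the signal as they could if they started with far more X.

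Expect a nearly flat result, roughly 1.2 to 1.5-fold, with up to about twofold in a less clean preparation. Go ahead as planned, change the medium once the microglia have attached, and stain a spare well for Iba1 and GFAP to put a number on f. A small rise in that range would fit a few stray astrocytes and would not show that microglia induce X.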